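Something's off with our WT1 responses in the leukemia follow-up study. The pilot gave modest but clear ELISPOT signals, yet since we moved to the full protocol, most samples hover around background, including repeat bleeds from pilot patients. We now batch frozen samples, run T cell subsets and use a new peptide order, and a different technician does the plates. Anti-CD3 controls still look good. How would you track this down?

I'd suspect the subset step first. Purifying T cells removes the antigen-presenting cells that CD4 peptide responses depend on, while anti-CD3 can still work. The fix is to use CD8-depleted PBMCs, or add back autologous monocytes at about one per five to ten T cells. CD8 cells can respond to peptide without added presenting cells, even on their Dynabeads, so one anti-CD8 separation can supply both assays. With responses this weak, check them against CD4-depleted PBMCs from equal starting numbers first.

Freezing comes next, since a loss that erases a modest WT1 response can leave anti-CD3 saturated. Aim to freeze within eight hours of the bleed, thaw with DNase, rest overnight and recount, looking for viability above 80%. Third is the peptide order. Compare sequences, lengths, purity, solubility and final concentration per peptide, since confusing total pool concentration with the individual concentration easily causes severe underdosing. If they're around 18 residues, titrate each subset separately, as CD8 cells may need about 3 µg/ml each while CD4 cells may do better near 0.3. Check too whether the pilot used anchor-modified WT1 analogues. The technician is my last suspect, but compare cell counting, development times and reader settings.

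To separate these, rebleed two or three pilot responders. Test fresh whole PBMCs, subsets, and subsets with monocytes, each against old and new peptides, in triplicate at the pilot's dose and cell number. Freeze part of each bleed and repeat after thawing, with both technicians running the whole PBMC comparison if possible. Include DMSO controls, CEF and a CD4 recall antigen such as tetanus toxoid, which tests antigen processing as anti-CD3 cannot. If patient cells are scarce, work out the freezing and separation in healthy donors with weak recall responses first.

If only the old peptides work, have both lots analyzed, because a contaminant can also create false pilot responses. If even the exact pilot conditions fail, test banked pilot cells and review treatment, blast counts and lymphocyte counts, as the responses may really have waned.

Hold off thawing more study samples until this is settled. If freezing proves to be the limit, a 10 to 12 day peptide expansion with IL-2 is a reasonable fallback, provided you apply it throughout and report it as a cultured response.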